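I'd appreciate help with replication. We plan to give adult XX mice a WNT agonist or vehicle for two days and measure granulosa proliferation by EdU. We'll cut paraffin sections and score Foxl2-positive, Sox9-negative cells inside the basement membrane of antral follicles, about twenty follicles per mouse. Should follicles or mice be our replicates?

Before settling that, consider whether your markers still identify the right cells after treatment, since a rule moved to a new setting can collect strangers. A T cell profile that means conventional cells in blood can pick out regulatory-like cells in breast tumours.

That error needs a second marked population within the area scored. In sex-reversing fetal XY Znrf3 gonads, Foxl2-positive supporting-like cells mingle in the counted tissue and inflate granulosa numbers. You, however, are scoring inside antral follicles, where the somatic cells enclosed by the basement membrane are granulosa cells. Anatomy identifies them independently.

Keep your stain as planned, and use mice as replicates, because each mouse receives the treatment. Sample follicles of comparable size, calculate one EdU index per animal, and compare those indices between groups.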